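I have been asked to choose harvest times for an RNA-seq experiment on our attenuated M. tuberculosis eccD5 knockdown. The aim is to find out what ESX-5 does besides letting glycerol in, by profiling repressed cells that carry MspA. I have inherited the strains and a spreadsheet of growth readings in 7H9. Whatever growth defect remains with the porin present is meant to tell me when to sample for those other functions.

First I need new curves in medium made with neither zinc nor copper added. Otherwise I could sequence metal stress and call it another ESX-5 function. Dropping copper alone won't do, because 7H9's zinc is also inhibitory in this background. Its iron isn't, so I can keep that. Normal growth of wild type with MspA settles nothing, since the conditional porin strain can lag before any repression. The evidence covers just one strain, so I'll add the metals back singly. I'll choose harvest times only after seeing whether any defect survives.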